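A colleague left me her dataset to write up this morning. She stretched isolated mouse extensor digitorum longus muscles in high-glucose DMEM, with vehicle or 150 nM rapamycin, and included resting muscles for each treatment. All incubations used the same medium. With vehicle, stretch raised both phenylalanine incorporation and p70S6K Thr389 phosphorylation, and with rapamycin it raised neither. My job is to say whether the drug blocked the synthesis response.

Flat incorporation after stretch makes me glance at the bath. It can mislead when muscles sit in Krebs-Henseleit buffer, where even added glucose and 1× MEM amino acids may leave synthesis unchanged while mTOR signaling switches on. Hers were in high-glucose DMEM throughout, and incorporation itself rose with vehicle. That concern does not apply, and I can analyze the experiment as it stands.

For each muscle, I will take cpm per mg protein and divide by the medium's cpm per nmol phenylalanine and by the hours of labeling. Then I will compare each stretched group with the resting group given the same treatment, since rapamycin could move the baseline. The test I want is the interaction between stretch and drug, accounting for any muscles that shared a mouse. I will plot individual values and give the confidence interval.

If the interaction bears out the pattern, I will write that rapamycin blocked the stretch-induced increase in synthesis, with the Thr389 blot showing that the drug reached its target. No new incubations are needed.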